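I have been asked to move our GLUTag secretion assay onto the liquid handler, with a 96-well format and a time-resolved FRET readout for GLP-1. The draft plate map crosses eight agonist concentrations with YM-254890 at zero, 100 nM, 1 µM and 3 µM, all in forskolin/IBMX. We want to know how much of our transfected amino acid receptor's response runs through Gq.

I will change the stimulus to 300 nM phorbol 12-myristate 13-acetate (PMA) before programming anything. YM suppresses forskolin/IBMX-evoked secretion in these cells by itself, even at my lowest dose, so the curves would sink with rising inhibitor whatever the receptor couples to. A new detector cannot change that. PMA acts downstream of Gq, and its response is spared. Each YM dose gets PMA-only wells to verify this. Provided the agonist still works under PMA, I will compare 100 × (PMA plus agonist / PMA only − 1) across YM doses.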